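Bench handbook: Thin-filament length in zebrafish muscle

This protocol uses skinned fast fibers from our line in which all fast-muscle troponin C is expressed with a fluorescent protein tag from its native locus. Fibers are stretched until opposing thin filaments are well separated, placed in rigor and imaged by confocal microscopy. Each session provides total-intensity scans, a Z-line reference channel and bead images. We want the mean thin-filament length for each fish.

1. Confirm the label's source, because it determines the model. Troponin C exchanged into rigor muscle can favor the I-band, probably because overlap restricts entry, though results differ among labs. Here the cells built tagged protein into their filaments. No exchange occurred, so the standard uniform model applies even when imaging in rigor.

2. Subtract background and center scans on the Z-line, since thin filaments extend from it in both directions.

3. Measure the point spread function (PSF) from the beads, so that blur is not counted as length.

4. Define a bar, B, of constant density from −L to +L, where L is filament length. Allow a narrow central gap because the Z-line lacks troponin.

5. Fit intensity = a(PSF ⊗ B) + b, with amplitude a, offset b and ⊗ meaning convolution. Include adjacent bars if their signals meet.

6. Inspect residuals to check that the even bar describes your fibers. Separate I-band and A-band densities should be unnecessary.

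7. Average L within each fish, because animals are the independent replicates.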